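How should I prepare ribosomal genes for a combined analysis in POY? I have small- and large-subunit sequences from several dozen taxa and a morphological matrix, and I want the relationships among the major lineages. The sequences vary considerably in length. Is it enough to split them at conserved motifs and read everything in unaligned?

That lets POY shift nucleotides toward whichever tree morphology favors, hiding molecular conflict even with equal costs. Unrelated taxa with similar sequence lengths may also cluster. The essential remedy is to settle homology first wherever structure allows.

1. Align to secondary-structure templates within groups, then across groups. Fold unclear regions with Mfold or RNAalifold, and verify stems through substitutions that preserve pairing.

2. Load regions that align confidently across all taxa, usually most sites, as prealigned. Keep their gaps as a fifth state and use equal costs.

3. Make each variable loop, expanding or contracting stem, or slipped pairing its own unaligned fragment. Join a variable stem tip to its terminal loop, since nucleotides can move between them.

4. Separate alternative structures and insertions in different helices. Score each helix's presence or absence as one character, and exclude nucleotides of novel helices without counterparts.

5. Search everything together, weighting morphology at one under equal costs.

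6. If you compare cost schemes, change sequence costs only in ambiguous regions. Set the morphological weight to molecular tree length under that scheme divided by molecular length under equal costs. Choose the scheme minimizing (combined length − sum of separate partition lengths) / combined length.

7. Report Bremer support. Resampling under direct optimization draws whole fragments and is not comparable with site resampling. Neither measure reflects alignment uncertainty.

Evidence for this approach is limited and concerns stability rather than accuracy, so check it yourself. Analyze fixed sites, all molecules, and morphology separately. Repeat the combined search unconstrained and, if possible, with another morphological matrix. Worry if strong molecular clades vanish and implied alignments follow the morphology. Shorter unconstrained trees prove nothing, because freer alignment lowers cost.

Morphology can still influence ambiguous regions, and your structural mistakes become fixed. Expect little benefit without reliable structural models.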